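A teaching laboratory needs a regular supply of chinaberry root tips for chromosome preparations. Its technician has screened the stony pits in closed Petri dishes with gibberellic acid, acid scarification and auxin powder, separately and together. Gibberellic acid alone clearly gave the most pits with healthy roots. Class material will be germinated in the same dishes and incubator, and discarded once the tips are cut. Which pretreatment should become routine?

A screen predicts best under the conditions in which it was run. Trouble can arise when stony seed is screened in dishes and then sown in watered, draining soil. Gibberellic acid alone may fail there, perhaps through leaching, while a combination including scarification succeeds. Although the evidence is limited, such a move warrants testing the combinations in production containers before discarding any component.

Here the pits remain in the same dishes and incubator until harvest. The screen has already reproduced production conditions, so the technician should adopt gibberellic acid alone.

The ordinary analysis is sufficient. For each treatment, divide the number of pits yielding a usable root by the number set out. Compare the individual treatments with a binomial model, allowing for variation among replicate dishes. Keep the winning dose, soak time, moisture and temperature unchanged.

To size each batch, divide the number of rooted pits required by the lower confidence limit of the winning proportion. Schedule the soak from the recorded germination times, and check viability when a new seed lot arrives.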